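Dear colleague,

Seeing thin Acinetobacter biofilm, you might hastily blame the strain. Yet the same strain, at the same starting density, can coat glass much more heavily if its starter was left unshaken, probably because chemical signals had readied it to stick.

You might equally dismiss angiotensin II as inactive on cultured rat fat, when fasting the donor has hidden the response, probably by depleting a signalling protein. Both samples are still responding to yesterday's conditions.

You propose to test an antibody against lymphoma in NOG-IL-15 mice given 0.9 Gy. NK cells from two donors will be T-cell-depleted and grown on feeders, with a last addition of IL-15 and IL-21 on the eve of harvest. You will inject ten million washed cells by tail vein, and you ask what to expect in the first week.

Your cells also go directly from conditioning to testing, and rinsing away a stimulus does not undo its work. That last feed is your unshaken starter. In these mice, the known consequence can be weight loss within 24–48 hours, probably from activation. It is usually transient, but some donors make it drastic, and you might blame your antibody.

Please wash the cells two to four days early and reseed them in RPMI with 10% serum, without cytokines. This can prevent the weight loss and IFN-γ release, apparently preserving antibody-dependent killing. Check that CD69 drops and CD16 holds. The evidence is limited, so pilot both donors, weighing daily and observing your humane endpoints.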